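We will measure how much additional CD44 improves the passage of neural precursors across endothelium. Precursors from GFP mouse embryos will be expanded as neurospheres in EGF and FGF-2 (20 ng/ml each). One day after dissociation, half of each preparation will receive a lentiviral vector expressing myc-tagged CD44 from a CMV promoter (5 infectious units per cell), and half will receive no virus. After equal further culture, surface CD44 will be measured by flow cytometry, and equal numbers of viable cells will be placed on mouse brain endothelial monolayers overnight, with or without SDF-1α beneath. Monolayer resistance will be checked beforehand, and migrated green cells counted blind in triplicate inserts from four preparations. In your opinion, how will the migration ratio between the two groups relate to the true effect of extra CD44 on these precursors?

The two groups differ in both CD44 expression and exposure to lentivirus, so the first question is whether transduction itself changes passage. Vector particles can cause transient stress or innate signalling, and an untreated control cannot separate this from the transgene's action. To distort the ratio substantially, however, that response would have to persist through further culture and alter adhesion or motility in viable cells. Five infectious units per cell is a moderate dose, and neural precursors generally retain their growth and migratory behaviour after such treatment. Loading equal viable numbers also removes simple toxicity as an explanation. A control vector would confirm this, but the likely bias is small.

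Incomplete expression could dilute the effect, since titres do not transfer exactly between cell types and CMV activity varies in precursors. For illustration, a twofold improvement in 80% of cells would give a ratio of 1.8. The planned flow cytometry will show how much of the population has risen above its endogenous CD44 level.

Green cell counts could also reflect division after loading. An overnight assay allows roughly one division at most, however, so a modest growth difference would contribute little.

The migration ratio should therefore approximate the true effect of the additional CD44 achieved in these cultures, slightly understating the effect per overexpressing cell if some cells fail to express it. It should be calculated within each preparation, separately with and without SDF-1α, and reported alongside the measured increase in surface CD44.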